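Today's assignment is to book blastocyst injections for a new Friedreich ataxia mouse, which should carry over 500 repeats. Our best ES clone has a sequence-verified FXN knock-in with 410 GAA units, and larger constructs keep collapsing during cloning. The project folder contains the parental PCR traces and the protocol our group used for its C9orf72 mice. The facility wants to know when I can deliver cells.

This tract is GAA, while that protocol was written for a hexanucleotide. Nicks can lengthen C9orf72, but I cannot count on them at FXN. I need one adjacent double-strand break, made by wild-type Cas9 ribonucleoprotein about 15 bp into the flank. Most clones should retain their length, with about one in thirty gaining a hundred repeats or more. I will allow time to screen 300 colonies and sequence the candidates, flanks included. Experience elsewhere is inconsistent and the estimate is shaky, so I will measure our own frequency before booking.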